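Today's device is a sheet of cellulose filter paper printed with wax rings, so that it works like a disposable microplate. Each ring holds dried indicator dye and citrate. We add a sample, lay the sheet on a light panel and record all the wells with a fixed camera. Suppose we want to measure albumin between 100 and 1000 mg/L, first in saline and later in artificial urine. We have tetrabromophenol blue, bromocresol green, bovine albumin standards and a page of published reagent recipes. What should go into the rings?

You might copy a dipstick or cuvette recipe, or stay below the dye's pKa so that the blank is yellow. On paper, that can be too acidic and cost you half to two thirds of your calibration slope. The cause is unsettled, but a wet spot need not have the pH of the stock buffer, especially when dye outweighs buffer.

So, first, start about one pH unit above convention. Use 5–10 mM tetrabromophenol blue with 100–250 mM citrate at pH 4, drying them separately for better sensitivity. Alternatively, use 2.5 mM bromocresol green in 10 mM citrate at pH 5.

Second, run triplicate calibrations at that pH and one unit either side, all in one session, because slopes can differ twofold between series. Photograph after 15 minutes and plot the red channel against concentration.

Third, compare slope, linear range and detection limit. That limit is 3.3 times the standard deviation of the intercept, divided by the magnitude of the slope. Never reject a condition just because its blank looks green. Do watch the range, since bromocresol green at pH 6 can be steeper but straight over only a narrow interval.

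Fourth, vary the buffer strength, because excess flattens or bends the response. Expect bromocresol green to lose about a third of its slope at 50 mM and to curve at 100 mM. Tetrabromophenol blue can be twice as sensitive at 10 mM as at 500 mM, but loses linearity sooner. Recheck pH after any large change.

Finally, compare standards in saline with standards in your real matrix. Urine can override the dried buffer and read falsely high. For tetrabromophenol blue, then try 500 mM citrate at pH 4, or drop to pH 3. Confirm accuracy with spiked samples.

The evidence behind these numbers is limited, so let your own calibrations decide, and do not assume the shift carries over to other supports or dye chemistries.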